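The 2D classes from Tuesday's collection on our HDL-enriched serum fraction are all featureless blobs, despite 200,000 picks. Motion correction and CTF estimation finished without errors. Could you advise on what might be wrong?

The likeliest problem is the sample. HDL particles are only about 7 to 12 nm across, vary in size and have few rigid features to align, so even good data give smooth classes. An enriched fraction may also contain enough albumin to reduce contrast and dominate the picks. Error-free processing rules out neither.

Start by inspecting the picks on twenty low-pass filtered micrographs. If you see a continuous granular carpet, clean up the sample. Use KBr flotation at 1.063 to 1.21 g/mL followed by Superdex 200, and freeze a narrow fraction at around 1 mg/mL protein. Washing on a 100 kDa filter is no substitute, as it leaves immunoglobulins and some albumin behind. SDS-PAGE will quickly show how much albumin (66 kDa) accompanies apoA-I (28 kDa).

If particles are distinct but the picks miss them, pick about 1,000 manually and train Topaz. Keep micrographs with thin ice and CTF fits better than 5 Å, and confirm the pixel size. Try a 220 to 250 Å box, a 150 Å mask and 100 classes, with more iterations and alignment limited to about 10 Å.

If well-centred picks give round classes of differing diameters, you are probably seeing HDL as it is, and more collection won't help. Negative stain is enough for size and shape. For structural detail, move to reconstituted HDL of uniform size, ideally with a bound Fab to aid alignment.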